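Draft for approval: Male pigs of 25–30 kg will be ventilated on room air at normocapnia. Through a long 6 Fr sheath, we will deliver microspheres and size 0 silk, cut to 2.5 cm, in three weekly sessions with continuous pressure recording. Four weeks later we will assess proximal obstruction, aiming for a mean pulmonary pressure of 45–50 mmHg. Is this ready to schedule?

Comments: The dimensions of the material don't match the intended site. In a network that narrows as it divides, compact objects are swept far downstream, so the amount given can't be relied on to close the entrance.

Microspheres with silk this short tend to give mild hypertension, usually below 40 mmHg, while still risking acute right ventricular failure. You could spend the cohort without obtaining the disease you want, and more short pieces are no dependable fix.

Long silk needs no beads, clot or drugs to form persistent main and lobar plugs, probably because the strands snarl together. A length of 15 cm works, although experience is limited and it may not be optimal. Revise as follows.

1. Delete the microspheres. Prepare thirty sterile 15 cm strands of size 0 silk per session, expecting to use 15–30.
2. Flush each forcefully from a 10 mL syringe of saline.
3. Treat the left side, then the right beyond its cranial lobe branch, then the left, a week apart.
4. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg, respectively. Stop sooner if cardiac output falls, mean systemic pressure drops below 60 mmHg or occlusion is complete. Allow for deaths even so.
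5. Four weeks after the last session, confirm proximal plugs angiographically and expect pressure near 50 mmHg.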